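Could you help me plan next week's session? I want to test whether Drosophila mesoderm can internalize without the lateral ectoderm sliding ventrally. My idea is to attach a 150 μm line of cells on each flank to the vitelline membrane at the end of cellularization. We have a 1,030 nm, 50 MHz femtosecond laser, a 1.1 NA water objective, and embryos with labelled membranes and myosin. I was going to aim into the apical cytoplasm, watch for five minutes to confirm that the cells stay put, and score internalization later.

Put the focus at the interface between the epithelium and the vitelline membrane, and keep it there along both lines. Anchors made at that level hold through mesoderm invagination. In the apical cytoplasm, even 2–5 μm below the surface, you should expect initial resistance followed by detachment, presumably because the tissue fuses less well to the membrane. The mesoderm could then enter late, wrongly suggesting that it needs no lateral movement.

1. Fill the objective's back aperture and set about 200 mW there, with 40 ms exposures. This uses less power and a longer exposure than ablation.
2. Choose a ventrolateral or mid-lateral position on each flank. Lines within roughly 45° of the dorsal midline generally let internalization proceed.
3. Find the apical surface and bring the focus as close to the membrane as you can.
4. Lay each line parallel to the anterior–posterior axis, refocusing as the surface curves. Allow about 12–20 seconds per 150 μm.
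5. Replace the five-minute check with a movie covering all of invagination. Even untreated flanks are nearly still at first. Their shift of roughly 35 μm starts about six minutes after ventral cells have lost 20% of their apical area.
6. Draw kymographs across both lines and inspect each for renewed ventral movement. Losing just one side can permit delayed invagination.
7. Count a line as fixed only until it releases. From then on, drop that constraint or stop analysing the embryo.
8. If lines keep releasing, correct the depth before changing anything else.

With both lines intact, expect the ventral cells to constrict apically but fail to internalize.

The advice on depth rests on hands-on experience, and it comes with no failure rates or dependable release time. Tissue under tension can also rip away from a properly made site, so confirm attachment in every embryo you score.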